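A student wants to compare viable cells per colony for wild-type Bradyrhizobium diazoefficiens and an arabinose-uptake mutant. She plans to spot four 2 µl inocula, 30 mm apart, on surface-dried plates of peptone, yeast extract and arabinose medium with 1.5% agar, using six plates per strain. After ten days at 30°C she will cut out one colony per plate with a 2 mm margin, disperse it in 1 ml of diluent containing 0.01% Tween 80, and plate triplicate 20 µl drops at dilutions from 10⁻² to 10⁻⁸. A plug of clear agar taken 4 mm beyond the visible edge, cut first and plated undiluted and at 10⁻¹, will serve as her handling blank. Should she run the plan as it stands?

My first worry is that cells might leave the visible colony, which would make both the margin and the blank misleading. Bradyrhizobium swims in soft, wet agar, and arabinose favours its lateral flagella, so the strains could differ in spreading. But surface-dried 1.5% agar should hold them in place, so a 2 mm margin ought to capture the colony, and a plug at 4 mm is a fair blank. Cutting it first avoids carryover from the colony.

Is ten days sensible? Much earlier, the counts would largely reflect the inoculum, and much later they would reflect starvation and death. For an organism that typically takes about a week to form good colonies, ten days is reasonable. Peptone and yeast extract should support the mutant, and any shortfall from lacking arabinose is what she wants to measure. Neighbours 30 mm apart may share some nutrients, but the layout is the same for both strains, and taking one colony per plate gives six independent replicates.

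Next I consider dispersal. Too little detergent leaves clumps, while too much could injure cells. Tween 80 at 0.01% is a mild, ordinary choice, and the hundredfold or greater dilution further thins any slime. The strains might differ in exopolysaccharide, but nothing here suggests that normal thorough mixing would fail.

Will the dilutions bracket the count? If I assume a broad range of 10⁷ to 10¹⁰ cells per colony, a 20 µl drop gives about 20 colonies at somewhere between 10⁻⁴ and 10⁻⁷. That lies inside her series, with room for a much poorer mutant. The agar plug adds a little volume, but too little to alter the choice of dilutions.

I find nothing that warrants a change, and I am fairly confident the comparison will be sound. She should run the plan as it stands.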